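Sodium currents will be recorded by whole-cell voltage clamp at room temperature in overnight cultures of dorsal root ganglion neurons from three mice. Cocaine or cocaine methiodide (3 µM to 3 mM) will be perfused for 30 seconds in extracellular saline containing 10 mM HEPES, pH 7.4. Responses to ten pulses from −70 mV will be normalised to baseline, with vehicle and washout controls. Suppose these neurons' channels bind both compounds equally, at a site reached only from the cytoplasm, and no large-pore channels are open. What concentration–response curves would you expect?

Cocaine should give a descending sigmoidal curve, while cocaine methiodide should give an essentially flat one, close to the vehicle control. As a rough estimate, cocaine will halve the current at tens to a few hundred micromolar and block nearly all of it at 3 mM. Block should deepen over the ten pulses if they are closely spaced, and largely reverse on washout.

The difference comes from access to the site. Cocaine is a tertiary amine with a pKa near 8.6, so about 6% is uncharged at pH 7.4. This form crosses the membrane within seconds and is reprotonated inside. The methiodide is a permanently charged quaternary ammonium compound. With no large-pore channels open, very little will enter in 30 seconds, so its equal affinity cannot translate into equal block.

Could the HEPES be masking an effect of the methiodide? It would have to sequester or destroy nearly all the drug, even at 3 mM. HEPES is a highly water-soluble buffer with no appreciable tendency to bind or react with quaternary ammonium ions, and 10 mM is routine for sodium current recordings. Its role here is to hold the pH, and thus cocaine's uncharged fraction, steady. There is no reason to change it.

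The design is suitable, and the separation between the curves will reflect the two compounds' different abilities to reach the cytoplasm.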